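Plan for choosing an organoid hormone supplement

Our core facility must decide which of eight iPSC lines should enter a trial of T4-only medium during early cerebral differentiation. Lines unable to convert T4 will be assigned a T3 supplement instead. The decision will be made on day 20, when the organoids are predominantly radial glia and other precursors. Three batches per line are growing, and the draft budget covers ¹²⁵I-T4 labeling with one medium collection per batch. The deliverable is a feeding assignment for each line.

Assay D2 in sonicates before classing any line as unable to convert T4. Medium can lack detectable T3 despite active enzyme, possibly through retention or D3 breakdown, which would misassign competent lines.

Begin piloting with tracer, 1 nM T4, 20 mM dithiothreitol and 10 nM unlabeled T3 as a D3 competitor. Incubate for 1–3 hours at 37°C, extract whole reactions, and quantify labeled T3 above blanks, per mg protein per hour. Active lines will enter the T4-only trial, which must still establish whether that capacity supplies enough hormone in living organoids.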